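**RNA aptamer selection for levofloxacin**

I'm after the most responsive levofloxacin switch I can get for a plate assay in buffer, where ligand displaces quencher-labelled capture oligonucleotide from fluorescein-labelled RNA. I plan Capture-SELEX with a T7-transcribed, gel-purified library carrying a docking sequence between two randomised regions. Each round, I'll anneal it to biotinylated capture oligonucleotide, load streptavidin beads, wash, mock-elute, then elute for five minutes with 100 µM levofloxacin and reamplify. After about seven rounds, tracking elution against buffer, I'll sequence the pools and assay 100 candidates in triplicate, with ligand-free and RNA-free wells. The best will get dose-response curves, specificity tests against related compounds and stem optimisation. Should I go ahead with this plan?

The selection and the final assay both depend on ligand releasing RNA from a capture strand, which is a good match. My question is whether the selection can tell an excellent switch from an adequate one.

At 100 µM, a roughly 100 µL elution contains 10 nmol of levofloxacin, far more than the responsive RNA on the beads, so sequences hardly compete for it. In a simple binding picture, switches with half-maximal responses at 0.1, 1 and 10 µM would be about 100%, 99% and 91% engaged. Over seven rounds, that hundredfold range in sensitivity earns only about a twofold advantage, which transcription and PCR biases could easily outweigh. The high concentration is useful early, when good sequences are rare, but later it stops rewarding improvement. The most sensitive switches might never reach the hundred candidates, and subsequent dose-response curves cannot recover them.

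Five minutes could exclude slow switches, but quick release is desirable in a plate assay, so I'd keep it. Spontaneous dissociation is reasonably handled by washing, mock elution and tracking against buffer. Levofloxacin is fluorescent, but it absorbs mainly in the ultraviolet and very little near 490 nm, where fluorescein is excited, and RNA-free wells containing ligand would expose any background. It also binds magnesium, but 100 µM cannot appreciably deplete the usual millimolar supply. Cross-reactivity is possible, and your specificity tests address it.

I would go ahead with one change: lower the levofloxacin concentration once elution clearly exceeds the buffer control, stepping to roughly 10 µM and then 1 µM as the signal allows, and choose and screen candidates at the lowest concentration that still works. I'm fairly confident that the original plan could yield functioning switches, but staying at 100 µM carries a real risk of missing the most responsive ones.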